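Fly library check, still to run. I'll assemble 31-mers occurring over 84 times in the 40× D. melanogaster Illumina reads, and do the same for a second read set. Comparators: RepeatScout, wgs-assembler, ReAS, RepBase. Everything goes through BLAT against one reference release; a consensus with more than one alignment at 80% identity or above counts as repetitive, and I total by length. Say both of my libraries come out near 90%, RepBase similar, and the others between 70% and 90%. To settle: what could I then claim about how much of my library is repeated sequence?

Could an 80% cutoff pass loose matches off as extra copies? Unrelated sequences rarely align that well over any substantial length, and 80% is a conventional boundary for transposon families, whose copies do diverge. My consensuses also come from exact 31-mers seen at more than twice the sequencing depth, so they are already selected for multiple copies. RepBase and the other libraries face the same rule. The cutoff is fine.

I could claim that about 90% of each library's length lies in consensuses that align more than once to the reference. Both libraries would be predominantly repeated sequence, on a par with RepBase and at the top of the other methods' range.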